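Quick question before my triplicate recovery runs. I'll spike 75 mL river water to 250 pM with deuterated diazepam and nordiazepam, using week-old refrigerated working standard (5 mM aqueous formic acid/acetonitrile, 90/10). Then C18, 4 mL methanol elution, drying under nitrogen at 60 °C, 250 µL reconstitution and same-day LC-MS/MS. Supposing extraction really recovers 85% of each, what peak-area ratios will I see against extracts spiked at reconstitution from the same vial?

Your spike is about 19 pmol, or roughly 5 ng of each compound, giving 75 nM in the final extract at full recovery. That is far below cartridge capacity and comfortably measurable. Ion suppression should largely cancel because both sets contain river extract, and neither drug should evaporate appreciably at 60 °C.

The less secure assumption is that using the same vial gives both sets the same amount of intact drug. Your 5 mM formic acid is around pH 3, close to the pKa values of these benzodiazepines. In aqueous acid, their imine bond hydrolyses reversibly to a ring-opened aminobenzophenone, 18 mass units heavier and invisible in the parent transition. Refrigeration slows this, but a week allows appreciable conversion. Nordiazepam is the greater concern, since the open form of N-methylated diazepam recloses more readily.

The two spikes then have different histories. The early one passes through near-neutral water, methanol and warm drying, which remove acid and water and favour ring closure. The late one skips those steps and, in a typical acidic reconstitution solvent, has only hours to change. Provided the open form is retained or recloses before loading, the extracted sample regains parent that the reference still lacks. With full reclosure, the ratio is 0.85 divided by the intact fraction in the vial. Just 15% ring opening would give 1.0, and 40% would give about 1.4.

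I would expect diazepam near 0.85, perhaps slightly higher, but nordiazepam above 0.85 and quite possibly above 1, although its exact value cannot be predicted. Prepare the working standard fresh from stock in neat methanol or acetonitrile and inject promptly, which should bring both to about 0.85. To confirm the cause, compare the old standard injected directly with an aliquot dried from methanol and reconstituted.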